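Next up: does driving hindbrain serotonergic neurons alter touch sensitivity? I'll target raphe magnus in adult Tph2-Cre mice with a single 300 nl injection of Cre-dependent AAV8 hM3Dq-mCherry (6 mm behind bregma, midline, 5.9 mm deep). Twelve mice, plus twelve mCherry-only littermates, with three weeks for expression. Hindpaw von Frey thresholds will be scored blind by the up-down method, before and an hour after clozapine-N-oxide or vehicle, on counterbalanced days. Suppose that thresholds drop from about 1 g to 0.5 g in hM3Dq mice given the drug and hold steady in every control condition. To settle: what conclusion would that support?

Cre dependence restricts hM3Dq to Tph2-expressing neurons within reach of the virus, and clozapine-N-oxide then excites them. A 300 nl injection may spread beyond raphe magnus into neighbouring lateral serotonergic cells. That would matter for a claim about the midline alone, but those cells are also hindbrain serotonergic neurons, so my question covers them. The mCherry map will define the population involved.

Steady thresholds in drug-treated mCherry littermates argue against an effect of the drug itself, while the vehicle days control for receptor expression and repeat testing. The result would support the conclusion that activating these hindbrain serotonergic neurons is sufficient to increase hindpaw mechanical sensitivity, roughly halving the withdrawal threshold.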